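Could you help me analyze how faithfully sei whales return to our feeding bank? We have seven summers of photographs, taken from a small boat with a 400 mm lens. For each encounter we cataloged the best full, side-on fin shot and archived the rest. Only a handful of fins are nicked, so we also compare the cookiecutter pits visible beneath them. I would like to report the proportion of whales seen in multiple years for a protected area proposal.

First, reopen the archive and retrieve every frame with legible markings, whatever its angle or range and whether or not it includes the fin. Your selection favors outlines, whereas pits can be more obvious on a whale heading toward or away from you. Each missed match could make one regular visitor look like two transients, understating fidelity.

Keep clear unmarked animals as well. For each surfacing and whale, choose the best frame per body area, side, and angle. Rank scar images by focus (1, 4, 9) plus contrast (1, 3, 9), treating sums up to 7 as good or better. Score angle and fin visibility separately, for fin comparisons only.

Next, rematch across summers. Have two people agree on each link, requiring a conspicuous feature and, where fins are plain, several body marks. I cannot promise a particular gain, as none has been measured, so compare a subset with and without the angled frames.

Scars can last years, but their loss rate is unknown. Check persistence on your nicked whales, then calculate the proportion from the corrected histories.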